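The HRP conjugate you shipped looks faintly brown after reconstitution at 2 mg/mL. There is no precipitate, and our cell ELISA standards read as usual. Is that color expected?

Yes, that's expected. HRP contains a heme group that absorbs strongly near 403 nm, so a conjugate at 2 mg/mL commonly looks straw colored or faintly brown. With no precipitate and your standards reading normally, you can carry on at your usual dilution.

Store it as the datasheet directs, protected from light, and avoid repeated freezing and thawing. Make working dilutions fresh, and keep sodium azide out of the buffers because it inhibits HRP.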